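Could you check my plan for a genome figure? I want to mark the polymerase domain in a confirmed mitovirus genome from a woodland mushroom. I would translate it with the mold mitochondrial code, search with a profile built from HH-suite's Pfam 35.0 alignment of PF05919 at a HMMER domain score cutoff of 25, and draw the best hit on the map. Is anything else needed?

Your plan is sufficient. That profile causes trouble in permissive searches of large collections of uncharacterized proteins, where most of its hits resemble reverse transcriptases more than viral RNA polymerases. You are searching a single confirmed mitovirus genome, and mitoviruses encode no reverse transcriptase, so there is none for the profile to pick up. Scoring against a competing profile would add nothing here.

Translate the genome as you propose, run the search, and convert the best hit's amino acid coordinates to nucleotide positions. Mark that region as the polymerase domain.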